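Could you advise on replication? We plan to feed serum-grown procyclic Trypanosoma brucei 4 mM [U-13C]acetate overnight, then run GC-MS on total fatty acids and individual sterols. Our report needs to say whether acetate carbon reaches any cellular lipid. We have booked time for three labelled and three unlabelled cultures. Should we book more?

Your fatty acid figure merges different components, and that can make a real response vanish, much as averaging hides a neuron's firing at two opposite phases of a stimulus. It takes a large unresponsive or opposing share, and you have the former. Expect fatty acids at background even though they take up about as much acetate as sterols, probably because their large pool dilutes it. Measuring their synthesis would call for 14C.

But you ask whether any lipid is labelled, and one positive settles that. Endogenous sterols become clearly enriched under your conditions, so a missed fatty acid signal cannot change the answer. Keep your booking, compare each sterol with its unlabelled control, and report the enriched ones.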